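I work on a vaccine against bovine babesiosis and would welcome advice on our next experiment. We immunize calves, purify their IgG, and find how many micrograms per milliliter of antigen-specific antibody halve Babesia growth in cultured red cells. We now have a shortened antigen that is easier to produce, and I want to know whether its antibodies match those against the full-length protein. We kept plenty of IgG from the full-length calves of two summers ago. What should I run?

Vaccinate new full-length calves too. Randomize one intake among both antigens and negative controls, dose and bleed them together, and base your potency ratio solely on them.

In rabbits, potency per microgram can vary two- to threefold between identically vaccinated cohorts, and testing stored IgG alongside new samples preserves that gap. The evidence is narrow and may not extend to cattle, but your freezer stock lets you check. First see whether it reproduces its earlier values, since failure suggests assay drift or degradation. If it does, any gap from the new full-length calves points toward cohort or vaccine lot.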